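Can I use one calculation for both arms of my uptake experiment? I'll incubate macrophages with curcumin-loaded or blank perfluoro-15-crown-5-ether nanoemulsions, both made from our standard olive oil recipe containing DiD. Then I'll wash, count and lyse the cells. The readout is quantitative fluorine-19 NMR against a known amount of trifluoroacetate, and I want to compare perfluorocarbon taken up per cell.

Yes. There are early signs that DiD emulsions can be dimmer with curcumin, which matters when fluorescence stands in for droplet quantity. Your readout counts fluorine nuclei, so dye brightness never enters it.

Acquire fully relaxed spectra with the same settings. Fluorine atoms per cell equal (crown ether integral ÷ reference integral) × reference fluorine atoms ÷ cell count. Trifluoroacetate supplies three fluorines per molecule, and dividing your answer by 20 gives crown ether molecules per cell. Keep your recipe and apply this calculation to both arms.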